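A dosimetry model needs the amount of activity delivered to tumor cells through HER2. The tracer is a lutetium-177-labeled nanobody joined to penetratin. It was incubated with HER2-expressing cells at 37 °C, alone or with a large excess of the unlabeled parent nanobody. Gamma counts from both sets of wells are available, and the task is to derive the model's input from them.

The important detail is the penetratin, which lets the tracer stick to cells without HER2. Excess parent nanobody may reduce that sticking too, despite carrying no peptide.

Write total binding as T = S + D + N, where S is receptor binding, D is displaceable background and N is fixed background. Complete competition leaves B = N. Hence T − B = S + D, and the model would credit D to HER2.

A HER2 knockout has S = 0, so its own total minus blocked binding isolates D. If the backgrounds match:

S = (T − B) on positive cells − (T − B) on knockout cells.

Measure all four terms together, as percentages of added activity, with equal cell amounts, concentrations, time and temperature. Add their independent standard errors in quadrature. Use a cold acid wash to separate surface from internalized activity.

Incomplete competition pushes the estimate down while D pushes it up, so the uncorrected difference guarantees neither bound. This derivation has not been validated experimentally. Check its prediction that the two blocked values agree. If the positive cells retain more, titrate the blocker on both lines and treat the dose input as approximate.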